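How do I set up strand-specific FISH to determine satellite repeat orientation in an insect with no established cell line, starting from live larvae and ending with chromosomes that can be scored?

Use CO-FISH on larval brains, which destroys newly made strands after one round of BrdU.

- Culture dissected brains in insect medium with 10 µM BrdU, piloting 4, 8 and 16 hours. Add colcemid (0.1 µg/mL) for the last hour. Feed BrdU if explants stop dividing.
- Swell in 0.5% citrate for 10 minutes and fix in 13% acetic acid with 4% formaldehyde for 4 to 5 minutes. The usual 45% acid can break DNA and give signal without BrdU. Squash, freeze off the coverslip and dehydrate in ethanol. Alternatively, fix in 3:1 methanol to acetic acid, dissociate and drop.
- Rehydrate and treat with RNase, 4% formaldehyde, Hoechst 33258 (0.5 µg/mL, 15 minutes), 365 nm UV (30 minutes) and exonuclease III (3 U/µL, 10 minutes).
- Hybridize differently colored complementary oligos without denaturing the chromosomes.

Uniform orientation puts each color on one sister, and inverted blocks switch sides. Score only when no-BrdU controls are dark. If they aren't, your species may need less acid.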